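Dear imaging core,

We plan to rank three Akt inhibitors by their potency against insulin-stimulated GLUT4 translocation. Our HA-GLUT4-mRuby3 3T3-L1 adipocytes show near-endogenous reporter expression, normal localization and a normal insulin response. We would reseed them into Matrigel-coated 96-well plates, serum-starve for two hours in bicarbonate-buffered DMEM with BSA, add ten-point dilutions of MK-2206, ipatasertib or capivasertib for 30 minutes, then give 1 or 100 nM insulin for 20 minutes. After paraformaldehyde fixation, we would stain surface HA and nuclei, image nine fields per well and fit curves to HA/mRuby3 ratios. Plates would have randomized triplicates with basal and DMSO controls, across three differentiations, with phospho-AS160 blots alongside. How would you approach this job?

Ranking these compounds depends on whether anything in the assay favors one of them for reasons unrelated to GLUT4 trafficking. MK-2206 is allosteric, whereas ipatasertib and capivasertib compete with ATP and can increase Akt phosphorylation while inhibiting the enzyme. That would make phospho-Akt a misleading comparator, but you are blotting the downstream substrate AS160, which avoids the problem.

Adipocytes also need only a fraction of their Akt activity for full translocation, so strong insulin stimulation can shift inhibitor curves to higher concentrations. Your 1 and 100 nM conditions should expose this, and a difference between them would be informative. Binding to BSA and rates of cell entry may differ among the drugs, but these contribute to cellular potency under your stated conditions. Thirty minutes of pretreatment is reasonable for these permeable compounds, and bicarbonate buffering is appropriate for incubations in a CO2 incubator.

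On the imaging side, reporter overexpression could saturate intracellular retention, but near-endogenous levels, normal localization and a normal insulin response argue against that. Fixation can make some membranes leaky and expose internal HA, although paraformaldehyde without detergent is generally suitable, and substantial leakage would show up as high basal staining and a compressed insulin response. Dividing by mRuby3 corrects for reporter abundance, and its fluorescence should survive fixation well. A drug exposure of under an hour is unlikely to change that denominator much. Matrigel helps retain the reseeded adipocytes, while randomization protects against plate position effects.

I would go ahead as planned, fitting the curves separately for each insulin dose against your basal and DMSO controls. I am fairly confident that none of these risks would distort the comparison enough to justify a change. The result should be a sound ranking of cellular potency against GLUT4 translocation at each insulin concentration, which need not match the order of potency against purified Akt.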